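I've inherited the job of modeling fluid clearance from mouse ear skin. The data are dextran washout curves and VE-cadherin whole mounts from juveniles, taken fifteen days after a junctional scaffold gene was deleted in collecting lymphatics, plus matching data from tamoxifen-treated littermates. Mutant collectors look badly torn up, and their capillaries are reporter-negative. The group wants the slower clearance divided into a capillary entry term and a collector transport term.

A quick fit would fix capillary entry at the control value and charge the whole deficit to collector transport, possibly misestimating both. I can't justify that constraint from genotype. Fifteen days is long enough for failing collectors to unsettle buttons in the unrecombined capillaries feeding them, with nothing else done to the animal.

So I'll start with the images. I'll pick capillaries by blind ends and position, since LYVE1 might also mark mutant collectors, and compare each mouse's button lengths, spacings and orientations with the littermate values. I'll then fit with entry free as well as fixed. If washout can't separate the two terms, I'll report that.

I have no correction factor to borrow. Support for the effect is limited to ear images from Efnb2 mutants, and irregular buttons needn't behave like sealed zippers. I'll request earlier ears to see whether collector damage leads. Even if entry does change, my report must explain that this could be secondary and would not show that the gene works inside capillaries.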